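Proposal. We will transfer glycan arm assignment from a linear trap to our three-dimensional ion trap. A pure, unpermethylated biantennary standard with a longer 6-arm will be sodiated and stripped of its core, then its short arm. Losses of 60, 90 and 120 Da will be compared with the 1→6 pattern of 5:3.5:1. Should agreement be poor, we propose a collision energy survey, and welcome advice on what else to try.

Review. This comparison changes two things at once: the instrument, and the way the ion is generated. Since a fragment's spectrum can reflect the cleavages that produced it, a mismatch could be blamed on hardware that is working perfectly.

The quoted pattern belongs to ions that were never branched or that lost the core last. Yours loses the 3-arm last. On the linear trap, that gives about 4:6:1, for reasons not established, and changing the energy has little effect. The evidence for this shift is narrow, so I can only suspect it on your instrument, but you risk abandoning a successful transfer.

Before surveying energies, return to the intact standard and remove the short arm first and the core second. If the pattern goes from roughly 4:6:1 to 5:3.5:1, the leading 90 Da loss reflects the route and implies neither contamination nor a 1→3 linkage. Keep a separate 1→6 reference for each order, using your own measured values if they differ. Then run a known 1→3 standard, and verify that its 90 Da loss is at least fivefold greater than each other loss before adopting that criterion.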